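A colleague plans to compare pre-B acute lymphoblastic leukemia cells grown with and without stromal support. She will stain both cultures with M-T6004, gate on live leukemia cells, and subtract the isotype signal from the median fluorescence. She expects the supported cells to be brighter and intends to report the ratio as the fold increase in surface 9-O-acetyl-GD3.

The design can measure a change in antibody binding, but the proposed wording assigns that change to one molecule. On blots of pre-B leukemia cells, M-T6004 recognizes many proteins, among them nucleolin in a band near 100 kDa. It probably does so through O-acetylated sugars like those on the ganglioside. Proteins may also contribute on intact cells, so a brighter culture could reflect a change in lipid, protein or both. Subtracting the isotype signal does not separate these.

She should set aside leukemia cells from both conditions, sorted free of stroma, and extract their lipids without alkali, which would remove the O-acetyl groups. The first test to try is thin-layer immuno-overlay against a 9-O-acetyl-GD3 standard, or mass spectrometry. Detection would justify saying that the ganglioside is present. It would not convert her fluorescence ratio into a lipid ratio, because the lipid's share of the signal would remain unknown.

The flow comparison should go ahead, reported as a fold change in M-T6004 reactivity, with any statement about the ganglioside resting on the extracts.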